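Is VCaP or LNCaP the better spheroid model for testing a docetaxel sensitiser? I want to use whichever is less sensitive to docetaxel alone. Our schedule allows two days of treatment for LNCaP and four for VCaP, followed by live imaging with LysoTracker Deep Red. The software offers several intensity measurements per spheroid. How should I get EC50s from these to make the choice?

Most people would start by fitting a rise in mean brightness, expecting dying cells to stain more strongly. The useful response is the fall in total fluorescence. With docetaxel in these lines, on your respective schedules, it follows ATP, and you can expect the two EC50s to agree within twofold. Mean intensity leaves out the contribution of spheroid size.

Confirm this with a dose-response plate for each line. After treatment, apply 20 nM dye for about 8 hours, record total intensity, mean intensity and area, and measure ATP in the same wells. Normalise to each line's vehicle controls and fit descending curves. Smaller spheroids give lower totals, so these curves don't by themselves demonstrate killing.

Your unequal exposures also mix up cell line with time. There are informal hints that apparent docetaxel arrest in LNCaP at two days becomes lost viability by four. Add a shared duration and repeat the ATP check there, switching readouts if signal per unit ATP varies with dose. If agreement holds, choose the line with the higher total-fluorescence EC50 at that shared time.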